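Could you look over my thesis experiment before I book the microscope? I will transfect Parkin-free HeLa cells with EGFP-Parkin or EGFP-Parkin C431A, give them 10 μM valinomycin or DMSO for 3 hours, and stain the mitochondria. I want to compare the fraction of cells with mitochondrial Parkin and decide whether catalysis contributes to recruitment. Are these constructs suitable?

Yes, they are. This comparison misleads when C431A is fused to dimeric GST or oligomeric Ash, because those tags let the inactive protein collect on depolarized mitochondria without its own ubiquitination feedback. Your constructs carry EGFP, which leaves the recruitment defect visible, so you have no reason to reclone or add a tag comparison.

Transfect the two plasmids in parallel and treat as you propose. Acquire all images with the same settings, and choose cells within a common range of total EGFP fluorescence so that expression is comparable. Define mitochondrial localization before scoring, code the slides, and repeat with independent transfections.

Confirm that wild type is mainly cytosolic in DMSO and moves to mitochondria in valinomycin. Then compare the mutant with it. Expect reduced recruitment, which need not mean none, since the mutant can still bind phospho-ubiquitin but cannot lay down ubiquitin for PINK1 to turn into additional sites. Book the microscope, and read a deficit in the usual way, as evidence that catalysis supports efficient recruitment.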